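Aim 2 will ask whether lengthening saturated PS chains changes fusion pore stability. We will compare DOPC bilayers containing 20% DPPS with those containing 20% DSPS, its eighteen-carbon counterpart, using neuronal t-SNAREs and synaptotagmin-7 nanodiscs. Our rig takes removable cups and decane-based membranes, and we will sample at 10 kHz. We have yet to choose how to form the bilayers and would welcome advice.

Review. The open step determines whether the variable ever reaches the apparatus. Molecules that pack tightly together often resist dissolving, so a series designed to vary packing may also vary how much material a solvent delivers.

DPPS is already too insoluble in decane for conventional painting. I suspect DSPS is no better, which inspection of a trial mixture for undissolved solid would help establish. Painted membranes could fail or lose the two lipids unequally, and a difference in amount would be reported as an effect of chain length. Retreating to DOPS would discard the saturated packing on which the aim rests.

I recommend introducing decane only after the lipid is in place and hydrated. Prepare each mixture in pure water at 30 mM, add 1 µL of t-SNARE liposomes to 5 µL, and dry the droplet on the aperture for an hour in a vacuum desiccator. Rehydrate by filling the cup, press on its top to open the plugged hole, fill the cis side, and reseal with plain decane on a fine brush.

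This works for 20% DPPS, with incorporation inferred from function. For DSPS, budget a pilot that requires capacitive thinning, a quiet baseline and evidence of incorporation beyond a good seal.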